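A perturbation can alter how a signal is generated, independently of what that signal supposedly measures.

Anti-androgen drugs can make hormone-starved prostate cancer cultures convert more of the viability dye resazurin. This looks like growth, although cell number is flat or falling. Each cell apparently processes the dye faster.

Likewise, Vibrio bacteria missing their efflux pumps turn up hutA, a gene read as a sign of iron shortage. The real driver is an envelope stress pathway, which controls the same gene.

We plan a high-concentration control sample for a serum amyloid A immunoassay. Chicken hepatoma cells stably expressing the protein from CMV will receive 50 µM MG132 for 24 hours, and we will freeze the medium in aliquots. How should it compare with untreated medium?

This plan also assumes that a broad disturbance leaves signal production untouched.

| Perturbation | Intended reading | Also altered |
|---|---|---|
| Anti-androgen | Cell number | Dye conversion, apparently |
| Pump loss | Iron status | Stress-driven transcription |
| MG132 | Protein spared | Transcript supply |

The parallels read high, but this sample should read low, which could make a sound assay seem faulty.

Even with constitutive CMV, this regimen lowers the transcript in these cells, and protein can drop severalfold in lysate and medium. The evidence is limited and the mechanism unknown. Test 1–10 µM for 2–8 hours against vehicle, measuring mRNA and secreted protein. Unless treatment demonstrably helps, make the control by concentrating untreated medium.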